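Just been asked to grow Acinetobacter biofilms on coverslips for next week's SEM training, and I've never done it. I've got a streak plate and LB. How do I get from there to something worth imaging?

Grow them for 24 hours on partly submerged coverslips and image the air-liquid line, where Acinetobacter usually builds its best biofilm. Allow four to five days, and ask the SEM facility now about coverslip size, fixative and who does the drying. Work at BSL-2 if it's A. baumannii.

Pick a colony into 5 mL LB and grow it for about 24 hours at 37°C without shaking. With A. baumannii, a static starter tends to give much more biofilm on glass at 24 hours than a shaken one, even from the same starting OD, possibly because quorum sensing signals build up and prime the cells to attach. Mix only at harvest, then dilute straight to an OD600 of 0.05 in fresh LB. Lean sterile 12 or 13 mm coverslips against the walls of a 24-well plate and add enough to reach halfway up, roughly 0.5 to 0.8 mL. Incubate without shaking at 37°C in a box with damp towels. Set up six or so plus a sterile control, leaving half for 48 hours with a gentle medium change at 24. Include plastic coverslips such as Thermanox if available, since many strains attach better to them.

Rinse by dipping gently twice in PBS. Stain a spare with 0.1% crystal violet for 15 minutes and rinse it: a clear purple band means you have something to image and shows where to look. If it's faint, use the 48-hour set or try 30°C. Flat, submerged coverslips are an easy backup, though growth is usually thinner.

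In a fume hood, fix the others in 2.5% glutaraldehyde in 0.1 M phosphate buffer for two hours at room temperature or overnight at 4°C. Wash three times in buffer, where they can wait refrigerated for several days. Dehydrate through 30, 50, 70, 90 and three changes of 100% ethanol, ten minutes each, never letting them dry between steps.

Critical point dry if the facility offers it. Otherwise, give them two ten-minute changes of HMDS in glass dishes and air dry overnight, all in the hood. Mount on carbon tabs, sputter with about 10 nm of gold-palladium, and start at 5 kV and 2,000 to 10,000 times magnification. Keep track of which face pointed up and where the waterline was, as both are hard to see once dry.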